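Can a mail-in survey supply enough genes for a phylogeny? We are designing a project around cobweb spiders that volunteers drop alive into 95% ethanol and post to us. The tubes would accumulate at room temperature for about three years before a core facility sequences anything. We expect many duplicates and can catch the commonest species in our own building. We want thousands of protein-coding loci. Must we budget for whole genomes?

Not necessarily. Going straight to genomes overlooks the RNA, which can still be sequenced from cobweb spiders after years in unrefrigerated 95% ethanol. Extracts that clear quality control deliver a few thousand single-copy genes in common, enough to support a phylogeny well.

Will every volunteer's tube work? My guess is that some won't, so request several animals per species. You also need one as a voucher, since the procedure uses up the body.

When the collection is ready, take a few duplicates of your building's species, from oldest to newest, and one freshly caught individual. Blot them, grind them separately over liquid nitrogen, and extract with TRIzol and glycogen. Ask the facility for full capillary electrophoresis traces, because a natural split in many arthropods' 28S rRNA can make good RNA score badly. Have the good extracts converted to cDNA, amplified and sequenced.

Tally the passes, then compare complete conserved (BUSCO) genes and orthologs using equal numbers of reads. Plan on transcriptomes if the mailed spiders nearly match the fresh one, and keep DNA sequencing as your fallback.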